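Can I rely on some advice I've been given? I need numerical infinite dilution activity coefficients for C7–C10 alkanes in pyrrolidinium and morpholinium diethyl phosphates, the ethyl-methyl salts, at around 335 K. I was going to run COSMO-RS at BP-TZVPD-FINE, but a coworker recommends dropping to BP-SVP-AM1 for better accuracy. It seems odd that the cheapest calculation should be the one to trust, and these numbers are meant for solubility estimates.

Yes, start with BP-SVP-AM1, but expect it to run low. It comes closest for these alkanes, whereas FINE is roughly tenfold too high. The advantage doesn't extend to small alcohols and ketones, where FINE wins. Use AM1 geometries followed by BP/SVP COSMO single points for solutes and ions. Because results vary between labs, compare both levels and BP-TZVP with two or three measured alkanes on the same mole-fraction basis. Adopt the level with the smallest root mean square of ln(predicted/measured), or use measurements if even that error exceeds your tolerance.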